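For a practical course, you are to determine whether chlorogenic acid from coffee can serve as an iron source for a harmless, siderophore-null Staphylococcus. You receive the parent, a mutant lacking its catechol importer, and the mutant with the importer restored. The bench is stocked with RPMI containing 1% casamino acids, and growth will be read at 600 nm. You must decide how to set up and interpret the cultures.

Test the medium before adding any chlorogenic acid. Grow washed parent and mutant with and without casamino acids, each with and without about 20 µM FeCl₃.

**1. Why might only the parent grow when no ligand has been added?**

Casamino acids can bring their own catechol-like iron carriers, which require the importer. Suspect this when the supplement favors the parent and iron abolishes the difference, and confirm with the restored strain. A difference that iron cannot fix suggests another defect. How many commercial products are affected is unknown.

**2. What medium should you then use?**

Choose plain RPMI, adding minimal purified amino acids only if iron-replete yield is inadequate. Chelex treatment may leave organic carriers in place. Accept the medium when neither strain grows well alone, both grow with excess iron, and a known catechol rescues just the parent.

**3. What would show that chlorogenic acid uses the importer?**

Subtract untreated from treated OD for each strain, after blank correction. The increase should shrink without the importer and return when it is restored. In the original medium, an already fed parent could show no increase at all.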